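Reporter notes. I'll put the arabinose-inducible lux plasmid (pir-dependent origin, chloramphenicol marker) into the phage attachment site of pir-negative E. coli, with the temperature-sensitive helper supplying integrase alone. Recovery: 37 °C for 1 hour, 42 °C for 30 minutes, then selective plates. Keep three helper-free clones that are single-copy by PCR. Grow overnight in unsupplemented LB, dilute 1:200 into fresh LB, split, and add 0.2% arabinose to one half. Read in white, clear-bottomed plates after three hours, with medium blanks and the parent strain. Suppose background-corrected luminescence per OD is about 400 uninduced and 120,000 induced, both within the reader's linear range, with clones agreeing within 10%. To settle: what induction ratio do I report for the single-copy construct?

Both readings are background-corrected, normalised to OD and within the linear range, so I can divide them directly.

Could the construct be lost during growth without chloramphenicol? It now replicates as part of the chromosome. Efficient excision needs both integrase and excisionase, and the helper supplied only integrase and is gone. PCR shows a single copy, so there are no tandem repeats to recombine. Spontaneous loss over an overnight culture and three more hours will be negligible. Besides, induced and uninduced halves come from the same culture, so any rare dark cells would lower both readings by the same fraction and cancel in the ratio. Leaving out the antibiotic doesn't affect the result.

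That gives 120,000 ÷ 400 = 300. I'll calculate the ratio for each clone to show the spread and list both underlying readings alongside it. I'll report about 300-fold induction for the single-copy construct after three hours with 0.2% arabinose in LB, from three clones agreeing within 10%.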